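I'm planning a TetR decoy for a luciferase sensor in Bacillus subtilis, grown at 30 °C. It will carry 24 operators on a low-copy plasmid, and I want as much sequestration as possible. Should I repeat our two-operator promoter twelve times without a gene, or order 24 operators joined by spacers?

Your options agree in site number but differ in what else can happen at those sites. A protein may hold on less well to DNA that other machinery keeps using. Even your geneless promoters can recruit polymerase and initiate, so they could leave more TetR free than you intend.

For TetR in E. coli, bare operators do make the stronger decoy at equal count. Interference from initiation is only a proposed explanation, and in Bacillus the ranking itself is a suspicion.

I would favour the second design, with varied 10–30 bp spacers, no sigma factor binding elements and a terminator downstream. To settle it, put both arrays on the same backbone and titrate them beside the empty vector, adding extra low doses. If the ranking carries over, the bare array should give the lower midpoint, along with higher leak and smaller fold induction.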